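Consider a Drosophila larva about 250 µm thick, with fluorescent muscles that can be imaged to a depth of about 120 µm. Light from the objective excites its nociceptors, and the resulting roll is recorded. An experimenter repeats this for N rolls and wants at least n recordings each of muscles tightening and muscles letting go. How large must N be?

A roll is a wave of contraction circling the body. Muscles shorten on entering the inner curve of the C-bend and relax on leaving it. These events occupy opposite sides, so a section covering half the thickness captures just one.

Let p be the probability that the contracting side faces the lens. The expected counts are pN contracting views and (1 − p)N relaxing views. Obtaining n of each, on average, requires

N = n / min(p, 1 − p).

Symmetry suggests p = 0.5 and N = 2n. But the stimulus arrives from the viewing side, and larvae roll toward their nociceptive input. This raises p to a little over 0.8, giving N ≈ 6n. Eight relaxing views therefore cost nearly fifty rolls. Rotation direction appears nowhere in the formula, so balancing it cannot help.

Because p appears to depend on the trigger, the alternative is to activate the downstream Goro command neurons, which can supply both views. The value of p is only loosely known, so estimate it from your own rolls before exclusions, and again whenever the trigger changes.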